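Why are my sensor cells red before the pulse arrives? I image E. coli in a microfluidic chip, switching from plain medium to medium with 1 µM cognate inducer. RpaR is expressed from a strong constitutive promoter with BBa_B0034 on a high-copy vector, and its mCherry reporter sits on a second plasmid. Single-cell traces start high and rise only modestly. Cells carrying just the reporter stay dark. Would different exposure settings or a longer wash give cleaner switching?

What stands out is the combination of high copy number, strong promoter and strong ribosome-binding site on your activator. That can supply enough protein to drive transcription with no ligand present, which fits your dark reporter-only cells. Neither washing nor exposure changes will stop it.

Replace the site ahead of rpaR with BBa_B0033, for nominally a hundredfold less translation, and make another version that adds a poor start codon. Keep mCherry translation strong. Although it sounds like a recipe for dim cells, induced brightness may actually rise as the baseline drops. That expectation comes from BjaR, a related activator, so run your original alongside to test it.

Step each version through a full concentration series, subtract background, and fit Hill curves to steady-state mean cell intensity. Inspect baseline and plateau separately, using nonfluorescent cells to check that the baseline is measurable. Expect the half-maximal concentration to climb. Keep the version with the best on/off ratio at 1 µM, and stop weakening when the ratio levels off or that midpoint passes roughly 50 to 100 nM.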